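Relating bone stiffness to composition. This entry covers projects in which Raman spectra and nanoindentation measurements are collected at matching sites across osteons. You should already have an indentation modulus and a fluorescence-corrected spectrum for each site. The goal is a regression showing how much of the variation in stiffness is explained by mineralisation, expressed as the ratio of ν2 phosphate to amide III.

1. Place any baseline anchors near 375 and 500 cm⁻¹. An organic shoulder occupies 380–410 cm⁻¹, and anchoring there sacrifices phosphate signal.
2. Between the anchors, fit one Gaussian near 392 cm⁻¹ and four starting at 420, 430, 450 and 460 cm⁻¹. Matrix and mineral overlap, so integration limits cannot divide them.
3. Bound the widths of the four phosphate components, or they may take over the shoulder.
4. Use only their summed area in the ratio. Including the organic component makes young osteons appear more mineralised than they are and distorts the regression.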